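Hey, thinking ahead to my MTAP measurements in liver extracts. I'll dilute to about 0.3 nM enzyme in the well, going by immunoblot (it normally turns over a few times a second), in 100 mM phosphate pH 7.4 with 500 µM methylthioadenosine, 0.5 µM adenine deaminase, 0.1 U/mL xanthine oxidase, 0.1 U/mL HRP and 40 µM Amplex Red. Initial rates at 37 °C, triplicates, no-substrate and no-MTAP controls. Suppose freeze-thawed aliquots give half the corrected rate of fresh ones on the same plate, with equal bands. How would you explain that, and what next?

At 0.3 nM and a few turnovers a second, your MTAP should make roughly 0.05 µM adenine per minute. Could the coupling enzymes limit that? Xanthine oxidase and HRP each have a nominal capacity near 100 µM per minute, and the deaminase outnumbers MTAP over a thousandfold. Even well below saturation they should keep pace after a short lag.

What your blanks don't correct is peroxide lost to liver catalase and other scavengers. That could lower absolute rates, but equally diluted aliquots of one extract should lose the same fraction. To explain your result, freezing would have to at least double the scavenging. That is unlikely in a cleared extract, though more conceivable if intact peroxisomes remain.

The likeliest explanation is that freeze-thawing has cost about half the MTAP activity, through unfolding, aggregation or oxidation. A denaturing blot detects inactive protein too, so equal bands fit. Next, spike about 1 µM adenine into both preparations, where matching speed and yield would confirm equal detection. Then use fresh extract, or test snap-frozen, single-use aliquots with 10 to 20% glycerol against it. If you try rescuing activity with DTT, remove it before the assay because it interferes with Amplex Red.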